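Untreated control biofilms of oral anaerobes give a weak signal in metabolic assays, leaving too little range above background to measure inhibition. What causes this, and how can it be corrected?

Usually there is too little active biofilm, either because it never established or because it washed off. Stain a parallel plate with crystal violet to check.

If biomass is low, inoculate from a fresh culture in prereduced medium with 5 µg/mL hemin and 1 µg/mL menadione. About OD600 0.1 is a common start, but seed single-species Porphyromonas gingivalis at 0.01, since heavier inocula can give less biofilm. This may vary with strain and surface, so compare densities by crystal violet, trying fewer cells first if wells are turbid but bare. Grow for 48 to 72 hours on tissue culture treated or saliva-coated plastic, and rinse just once, gently.

If biomass is good, the cells are probably oxygen stressed or starved during the assay. Rinse and incubate anaerobically with prereduced solutions. Supply peptides, for example in dilute broth, since species such as P. gingivalis gain little from glucose in PBS. XTT also needs an electron mediator, such as menadione or phenazine methosulfate. Read at intervals over one to four hours and choose a time when the signal is still rising linearly.

Check cell-free blanks too, because cysteine and thioglycolate reduce tetrazolium dyes and resazurin, eating into your range. If blanks are high, omit reducing agents during the assay, and include blanks containing your test compound.

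Aim for controls at least five times background. If you cannot get there, switch to ATP luminescence or viable counts.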